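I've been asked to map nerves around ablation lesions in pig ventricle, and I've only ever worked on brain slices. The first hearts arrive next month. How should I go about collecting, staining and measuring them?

I'd use transmural paraffin sections, stained for nerves and scanned whole. The main adjustment from brain is that innervation varies with depth and region, so orientation and matched controls matter.

1. Get the ablation map and ask for marker sutures, since fresh lesions can be hard to find. Rinse the coronaries with cold saline and photograph the heart.

2. Cut 4 to 5 mm slices through each lesion, including 15 mm of surrounding muscle. Take matched remote tissue, and sample both apical and basal sides, because denervation can extend apically. Ink one edge.

3. Fix in ten or more volumes of buffered formalin for 24 to 48 hours, embed and cut at 5 µm.

4. Stain adjacent sections with Masson's trichrome for scar, PGP9.5 for all nerves and tyrosine hydroxylase for sympathetic fibers. Add GAP43 for sprouting in survival studies. Start with citrate pH 6 retrieval and DAB, which avoids myocardial autofluorescence.

5. Outline lesions in QuPath and measure nerve area per tissue area in the core and 1 mm bands outward. Count only nerve-shaped profiles outside myocytes, since myocytes also make PGP9.5, especially beside infarcts. Pig ablation borders may do the same, so check doubtful areas with a troponin T co-stain. Score bundles separately, work blinded and treat the pig as your replicate.

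For branching in three dimensions, use 40 µm frozen sections and confocal imaging instead. Practice now on a fresh abattoir heart, using its epicardial nerves as positive controls.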